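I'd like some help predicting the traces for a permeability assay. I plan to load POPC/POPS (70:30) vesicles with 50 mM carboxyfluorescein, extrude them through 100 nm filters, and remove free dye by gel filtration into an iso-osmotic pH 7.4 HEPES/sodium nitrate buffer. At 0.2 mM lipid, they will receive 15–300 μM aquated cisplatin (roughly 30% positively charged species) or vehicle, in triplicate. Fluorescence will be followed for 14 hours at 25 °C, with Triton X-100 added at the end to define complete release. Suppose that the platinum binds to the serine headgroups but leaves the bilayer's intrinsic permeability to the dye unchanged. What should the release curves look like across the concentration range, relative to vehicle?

Each trace will be expressed as (F − F0)/(FTriton − F0), so it reports permeability provided that the vesicles stay intact and platinum affects the running signal and the endpoint equally.

Aggregation or fusion could separate treated samples from vehicle. The outer leaflets offer about 30 μM serine headgroups, against about 90 μM cationic platinum at the top dose, so appreciable neutralisation is possible. However, vesicles that merely stick together retain their dye. Extra release requires leaky fusion or rupture, which is unlikely in a dilute suspension containing 70% strongly hydrated POPC.

Quenching might also fail to cancel, because leaked dye spends hours with platinum, whereas Triton-released dye meets it only briefly. Collisional quenching at 300 μM should be a few percent at most and would cancel. Slow coordination would not, but the dye's oxygen donors are weak platinum ligands, making substantial loss unlikely.

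Finally, complete release gives roughly 20–30 μM dye, enough for inner filtering in a 1 cm cuvette. This would depress the endpoint and inflate percentage release, but equally across samples, since they contain the same dye load. A short optical path or diluted endpoint would improve the absolute values.

The curves should therefore essentially overlie vehicle from 15 to 300 μM, with no systematic dose ordering. All should show the same slow, nearly linear or gently flattening rise, remaining well short of complete release at 14 hours, followed by a sharp jump with Triton.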